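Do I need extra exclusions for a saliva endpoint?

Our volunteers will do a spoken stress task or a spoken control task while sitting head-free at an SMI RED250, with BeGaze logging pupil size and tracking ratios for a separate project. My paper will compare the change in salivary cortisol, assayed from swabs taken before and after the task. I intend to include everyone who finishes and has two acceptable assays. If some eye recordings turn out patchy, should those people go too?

**Best answer**

Keep them. Your endpoint comes from the swabs, and nothing in its calculation uses the eye signal.

Patchy recordings matter when someone analyzes pupil size, dwell time or fixation counts. In head-free RED250 work, BeGaze marks long signal gaps as blinks without deducting them from its tracking ratio. An excellent-looking trial can thus be short of about a third of one eye's data. People using those outcomes need to examine the raw samples and blink lengths in each trial and baseline.

A camera losing sight of a pupil removes nothing from a saliva sample, however. Your tasks are spoken, and your inclusion rule does not depend on where anyone looks. Excluding people for long blinks or low ratios would simply discard valid cortisol measurements and reduce your precision.

You have no reason to open the eye files. Apply your normal assay acceptance criteria, calculate each person's change, and compare the two tasks using everyone who finishes with two acceptable assays.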